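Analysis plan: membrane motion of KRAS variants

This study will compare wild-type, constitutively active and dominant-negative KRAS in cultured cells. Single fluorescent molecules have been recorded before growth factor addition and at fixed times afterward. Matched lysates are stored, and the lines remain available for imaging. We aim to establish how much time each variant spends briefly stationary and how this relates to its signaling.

Interpretation. We will treat trapping as binding to any slow partner. Ordering variants by activity would overlook the activator SOS1, which after EGF spends about double the time trapped that the effector BRAF does. Because dominant-negative S17N retains exchange factor, it may rank first, ahead of active mutants and then wild-type.

Reference and prediction. Serum-starved wild-type will define low trapping. We will track SOS1 and BRAF under identical stimulation and approximate each variant's trapping as Σ pᵢfᵢ, with pᵢ the time fraction in each free or bound state and fᵢ its trapped fraction.

Outcomes. At matched times, we will report trapped time divided by tracked time, event frequency and zone size.

Attribution. We will measure GTP loading by pull-down and compare area-normalized KRAS–SOS1 pair distances with an inert membrane control. Strong trapping with little GTP and excess SOS1 proximity will suggest unproductive activator binding.

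Limits. Laboratories have obtained mixed results, so anyone following this plan should confirm the ordering in their own line. Causal claims will require SOS1 depletion.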